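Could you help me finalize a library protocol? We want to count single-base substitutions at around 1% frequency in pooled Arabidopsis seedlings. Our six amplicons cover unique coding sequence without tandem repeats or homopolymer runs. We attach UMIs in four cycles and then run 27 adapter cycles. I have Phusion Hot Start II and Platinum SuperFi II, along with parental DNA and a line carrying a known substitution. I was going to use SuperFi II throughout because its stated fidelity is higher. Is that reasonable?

The usual approach is to choose by fidelity, and its flaw is that fidelity says little about strand slippage. That matters when sequencing short tandem repeats. There, two proofreading enzymes with DNA-binding domains can differ about twofold in stutter, and a difference introduced during the few barcoding cycles persists through consensus.

Your amplicons contain no tandem repeats or homopolymer runs, so they lack the structure that produces stutter. You are counting substitutions, which are the errors that fidelity does predict. Phusion's possible advantage on repeats gives you no reason to switch. Go ahead with SuperFi II as follows.

1. Prepare the barcoding reaction in the enzyme's own buffer. Use enough DNA to recover a few thousand tagged families per amplicon, so that a 1% variant appears in tens of them.
2. Include parental DNA, a no-template blank and a mixture containing your known substitution at 1%.
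3. Run your four barcoding cycles and 27 adapter cycles. Check in a pilot library that all six amplicons are represented and that a useful share of reads is on target.
4. Sequence deeply enough to read most tags several times. Group reads by UMI, keep families with at least three reads and call their consensus sequences.
5. At each position, divide the number of families carrying the alternative base by all families covering that position.
6. Make the same calculation for parental DNA and set calling thresholds above that background. Some errors will remain because a substitution in the first tagged copy passes to its whole family, which is a good reason to use high fidelity at that stage.
7. Confirm that the known mixture comes out near 1%, then call variants in your pools.

These ordinary controls are sufficient, and you do not need a stutter comparison between enzymes.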